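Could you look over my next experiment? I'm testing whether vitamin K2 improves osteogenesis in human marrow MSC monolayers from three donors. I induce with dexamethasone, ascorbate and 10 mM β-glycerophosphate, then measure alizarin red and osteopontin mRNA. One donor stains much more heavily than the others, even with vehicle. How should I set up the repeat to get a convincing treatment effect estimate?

Fix the phosphate dose first. Your donors probably cleave β-glycerophosphate at different rates, which also change with culture age, and each feed resets the accumulated phosphate. That alone can move osteopontin and staining.

Swap it for 3 mM sodium phosphate in every treatment arm. Make a sterile pH 7.4 stock from 0.3 M dibasic and monobasic salts, around 4:1, and dilute it 1:100 into your induction medium, based on low-glucose DMEM with 10% serum. Feed twice weekly for four weeks. For RNA, also induce vehicle and vitamin wells without extra phosphate.

Then find out whether redder means better. Wash and fix using Tris-buffered saline, extract scraped layers in 1 M HCl for 48 hours at 37 °C, and centrifuge. Read calcium with o-cresolphthalein complexone and phosphate with malachite green, reporting both. A molar ratio well short of 1.63 points to precipitation, which even infrared can miss.

The evidence is slim and other groups report mixed outcomes, so check that phosphate stays level in each donor's spent medium.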